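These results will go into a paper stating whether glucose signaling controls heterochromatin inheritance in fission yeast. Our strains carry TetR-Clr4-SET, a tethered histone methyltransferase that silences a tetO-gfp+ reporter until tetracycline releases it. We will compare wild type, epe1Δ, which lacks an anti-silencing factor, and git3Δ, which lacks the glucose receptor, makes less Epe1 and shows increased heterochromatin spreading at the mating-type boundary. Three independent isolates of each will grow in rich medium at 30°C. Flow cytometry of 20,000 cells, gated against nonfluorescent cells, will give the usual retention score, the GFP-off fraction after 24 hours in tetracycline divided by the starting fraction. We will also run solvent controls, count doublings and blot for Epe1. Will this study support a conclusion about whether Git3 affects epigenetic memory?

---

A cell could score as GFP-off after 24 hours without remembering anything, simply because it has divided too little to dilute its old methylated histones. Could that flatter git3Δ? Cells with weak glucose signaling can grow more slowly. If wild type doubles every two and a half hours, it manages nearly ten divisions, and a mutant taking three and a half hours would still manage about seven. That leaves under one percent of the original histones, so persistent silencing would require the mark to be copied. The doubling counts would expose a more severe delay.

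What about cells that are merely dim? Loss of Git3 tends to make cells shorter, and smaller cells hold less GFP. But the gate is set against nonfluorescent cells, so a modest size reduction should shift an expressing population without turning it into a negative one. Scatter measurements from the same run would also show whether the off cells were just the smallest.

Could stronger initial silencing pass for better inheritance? It could, and weaker silencing could equally pass for forgetting. The ratio counts cells below a threshold without establishing that they hold equivalent chromatin, and it becomes unstable if few start there. So I need to know how git3Δ behaves while the tether is still bound.

The boundary phenotype points towards good silencing, and no argument from these facts would overturn that. As a matter of observation, however, git3Δ is already defective at tetO-gfp+ before release, unlike epe1Δ. Other cAMP targets might be responsible, but that is conjecture, and the finding itself has only modest support.

I therefore doubt that these scores can show whether Git3 affects memory. I would begin by overlaying untreated GFP histograms for all the isolates. If the mutant is shifted, as I expect, the paper should describe impaired initial silencing. Any inheritance claim would then require sorting a distinct off population, if one exists, and confirming comparable H3K9 methylation by ChIP before release, with the conclusion restricted to those cells.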